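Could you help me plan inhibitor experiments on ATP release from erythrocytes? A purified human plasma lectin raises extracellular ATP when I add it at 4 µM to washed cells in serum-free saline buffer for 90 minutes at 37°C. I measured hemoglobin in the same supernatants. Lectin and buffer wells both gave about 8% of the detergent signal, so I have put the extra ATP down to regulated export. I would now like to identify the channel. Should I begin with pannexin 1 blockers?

Before buying blockers, find out whether the lectin ruptures cells. Erythrocytes hold so much ATP that slight lysis can dominate your signal, and matching the buffer wells does not exclude lectin-induced lysis. Protein can protect washed cells from the damage they suffer in bare buffer. Your lectin could be preventing that damage while lysing cells itself, leaving total hemoglobin unchanged. Activity up to roughly your 8% background could be hidden.

1. **Replace the zero.** This is the essential change. Make up 4 µM bovine serum albumin (BSA) in the lectin's exact buffer. Add an equal-mass control if the molecular weights are far apart, and pair any further lectin doses with their own BSA wells.
2. **Run everything together.** Put lectin, BSA, buffer and detergent conditions on one plate. Measure supernatant hemoglobin and ATP at the start and at 90 minutes.
3. **Recalculate lysis.** From the hemoglobin absorbances, take 100 × (lectin − BSA) / (detergent − BSA). Show buffer as its own result. The evidence for protection is mainly practical observation, so see whether buffer actually exceeds BSA in your hands.
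4. **Check the control's stability.** If BSA wells gain much hemoglobin over time, adjust the BSA concentration, draw fresher blood or incubate for less time. Should you add albumin to every well, keep a set without it, as it can inhibit some lytic agents.
5. **Verify any small excess.** Look for a dose response, and ask whether a competing sugar or a nonbinding mutant removes it. Otherwise, weaker protection than albumin's remains an explanation.

If the lectin does cause lysis, use a dilution series of lysed cells to estimate how much ATP that could supply before invoking a channel. If hemoglobin stays at a low BSA baseline while ATP rises above the BSA wells, you have much better grounds for trying the blockers.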